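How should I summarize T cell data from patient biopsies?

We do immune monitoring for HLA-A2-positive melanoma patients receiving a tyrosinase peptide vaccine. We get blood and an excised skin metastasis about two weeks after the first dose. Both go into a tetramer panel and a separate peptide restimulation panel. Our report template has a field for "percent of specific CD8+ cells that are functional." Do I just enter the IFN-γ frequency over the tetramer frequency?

I would change that field. Tyrosinase is a self antigen, and recently primed T cells inside a lesion can bind tetramer too weakly to register while a high peptide dose still coaxes out some IFN-γ. If staining loses more cells than the cytokine assay does, you would report excellent function for an impaired population.

List both frequencies after background subtraction, without calling either the total. Add tetramer percentage divided by IFN-γ percentage as a detection check. A ratio near one in blood but below one in the lesion suggests undercounting there.

For function, compare lesion and blood responders for IFN-γ per cell, TNF-α coexpression, and degranulation by CD107a, remembering that patient blood may be somewhat impaired too. Spend spare cells on tenfold peptide dilutions that reach a plateau, scaling each sample to its top dose. Responses that fade sooner on dilution indicate lower avidity.

The support for this comes from limited mouse work, so check it in your paired samples. Running some blood cells through your biopsy digestion will show whether processing alone reduces staining.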